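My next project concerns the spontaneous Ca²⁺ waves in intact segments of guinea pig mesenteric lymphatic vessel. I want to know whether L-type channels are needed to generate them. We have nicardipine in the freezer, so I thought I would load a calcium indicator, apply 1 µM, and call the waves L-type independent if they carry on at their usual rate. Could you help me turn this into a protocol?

Applying one blocker and reading survival as independence is customary, but it assumes that other drugs of the class would agree. In mouse renal pelvis they do not: waves that keep their rhythm and spread in 1 µM nicardipine disappear from view in 1 µM isradipine. I lean towards an additional action of isradipine on T-type channels as the reason. Your lymphatics may or may not show the same split, so test them directly.

Buy isradipine and the T-type blocker TTA-A2, and assign separate segments to these, nicardipine and vehicle. Image each for ten minutes untreated and twenty minutes at 1 µM, measuring wave rate and distance against its own baseline. Follow diameter too, as movement can outlast visible waves. In further segments, record contractions at tenfold intervals between 1 nM and 10 µM, equilibrating for ten minutes before each five-minute recording, and image waves at the lower concentrations as well.

TTA-A2 probes a T-type contribution without revealing what isradipine blocks. Argue for L-type dependence if both dihydropyridines suppress the waves at submicromolar levels. If only isradipine works, write "isradipine-sensitive, nicardipine-resistant" and assign no channel.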